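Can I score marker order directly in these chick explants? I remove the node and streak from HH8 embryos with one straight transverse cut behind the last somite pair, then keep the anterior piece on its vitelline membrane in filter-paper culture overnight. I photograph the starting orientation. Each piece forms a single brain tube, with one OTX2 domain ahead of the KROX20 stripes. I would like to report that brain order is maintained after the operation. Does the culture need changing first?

You can keep your culture and score the order as you see it.

Position becomes misleading when the node and streak are cut out lengthwise from a younger embryo, leaving a slot through the prospective neural plate. If that slot stays open under loose confinement, the two halves fold independently, collide and protrude backwards into it. OTX2 can then finish behind KROX20 purely through movement. Those preparations need their edges pushed together and a close barrier burned around them.

Your cut runs across the embryo behind the somites. The prospective brain stays joined along its midline, so there are no separated halves and no slot for them to enter. The ordinary procedure applies.

1. Record the stage at cutting, and check that the discarded piece contains the node and streak.
2. Culture stage-matched uncut embryos alongside the explants, using the same plates and incubation time.
3. Fix both groups together and stain them for OTX2 and KROX20 under the same conditions.
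4. Align each specimen with its starting photograph. The head and somites provide further landmarks.
5. Score whether each marker is present, then score order in specimens expressing both. Report damaged or unscorable specimens separately.
6. Check for remaining node tissue with CHORDIN and morphology. Signal in the retained notochord is expected at this stage, so look particularly for a node-like mass at the cut end.
7. Compare the explants with the controls, giving the number of embryos in each category.

If the order matches, you can report that coarse brain order is maintained after removing the node and streak at HH8. Keep the claim to that period. Your tissue had already received earlier node signals and still contains axial mesendoderm, so the experiment cannot tell you whether the node was needed to establish the pattern.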